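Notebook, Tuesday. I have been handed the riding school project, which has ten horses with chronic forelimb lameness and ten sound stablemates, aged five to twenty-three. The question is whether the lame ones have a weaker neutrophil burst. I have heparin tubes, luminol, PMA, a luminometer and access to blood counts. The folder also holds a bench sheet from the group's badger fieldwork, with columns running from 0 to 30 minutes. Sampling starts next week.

I need a longer sheet. Badger blood peaks within about a quarter of an hour, but I should expect these horses to peak at around 55 minutes. If I stopped at the last printed column, I could call a lame horse weak when it was only slow.

I will rule columns every 5 minutes out to 90, with spares. The equine figure is thinly supported, so on Thursday I will try three horses and keep reading until I see a definite decline.

Each tube gets 90 µl of 10⁻⁴ M luminol, 10 µl of blood under half an hour old and 10 µl of 10⁻⁵ M PMA. It stays dark at 37.5 °C beside its buffer control.

I am committing now to comparing entire curves, divided by neutrophil count, in a mixed model with a random horse intercept and autoregressive errors. Given the age spread, I will use AIC to decide whether age belongs in it. Peak and area will be secondary, and I will not treat a lower curve as proof of stress.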